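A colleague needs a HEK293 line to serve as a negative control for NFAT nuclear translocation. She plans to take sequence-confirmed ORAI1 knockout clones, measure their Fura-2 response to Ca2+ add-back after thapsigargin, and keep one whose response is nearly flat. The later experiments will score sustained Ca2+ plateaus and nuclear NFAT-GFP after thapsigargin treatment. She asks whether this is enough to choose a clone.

The plan is sound. A flat add-back misleads when it is taken to mean that too little entry remains to support agonist-evoked oscillations. HEK293 cells expressing ORAI pore mutants, for example, can keep spiking in carbachol with no visible add-back. A claim about spiking therefore needs comparison with 5 µM Gd3+ or an ORAI1/2/3 triple knockout in that same assay.

Her readouts are plateaus and NFAT translocation. Both need ORAI1-mediated entry, and after ORAI1 knockout in HEK293 cells, a nearly flat add-back correctly predicts that both are lost. Extra oscillation recordings would have no bearing on her choice.

She should load parental cells and candidate clones on the same day, apply thapsigargin in Ca2+-free buffer and wait for the release transient to subside. That transient confirms that the cells had stores to empty and that the dye is responding. She can then restore Ca2+ and compare the rises. She should keep a healthy clone with normal release and a nearly flat add-back, and start the NFAT work as planned.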